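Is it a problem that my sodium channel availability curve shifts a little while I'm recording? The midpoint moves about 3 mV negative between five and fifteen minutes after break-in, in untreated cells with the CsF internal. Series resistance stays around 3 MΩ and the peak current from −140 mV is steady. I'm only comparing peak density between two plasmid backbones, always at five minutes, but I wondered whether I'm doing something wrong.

No, you're not doing anything wrong. A gradual negative shift in sodium channel availability is normal in whole-cell recording, particularly with fluoride internals, and 3 mV over ten minutes is modest. Your stable series resistance and steady peak current both suggest healthy recordings.

It shouldn't affect your comparison either. From −140 mV the channels are essentially fully available, so a small movement of the midpoint makes no practical difference to the peak. Recording at five minutes in every cell also means both groups have had the same time to drift.

Keep the internal and timing as they are, and use −140 mV as the holding potential or prepulse for the density measurement. Activation can drift slightly too, so take the maximum from a short current-voltage series, then divide by cell capacitance. Keep your series resistance compensation consistent, at around 80%, since larger currents suffer more voltage error and that can shrink a real difference.

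For comparing backbones, variation between transfections will matter much more than this drift. Record both on the same days, across at least three independent transfections, and ideally use two DNA preparations of each so that prep quality doesn't masquerade as a backbone effect. In the methods, just state that currents were measured five minutes after break-in.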